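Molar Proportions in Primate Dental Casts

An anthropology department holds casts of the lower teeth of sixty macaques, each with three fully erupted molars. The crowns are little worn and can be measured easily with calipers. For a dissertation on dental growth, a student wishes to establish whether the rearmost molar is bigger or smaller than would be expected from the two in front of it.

The customary test uses a single size measure, but its verdict can reverse between length and area because widths change independently of lengths to some degree. Neither measure is known to be superior. On identical teeth, therefore, calculate the departure from the inhibitory cascade, D = (M3 − 2M2 + M1)/M1, for both length and area (length × width). State each mean's direction and 95% interval, with positive meaning larger than predicted. Give an unqualified verdict only if both intervals exclude zero on the same side. Evidence for reversal is limited to one rodent, so check without presuming it.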